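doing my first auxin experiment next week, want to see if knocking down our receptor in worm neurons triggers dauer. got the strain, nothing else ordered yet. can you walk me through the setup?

I'd grow worms from eggs on 1 mM auxin and score dauers against untreated siblings. First confirm that your strain carries both the degron-tagged receptor and neuronal TIR1. For standard TIR1, order water-soluble K-NAA and IAA and pilot both, since either can give the stronger phenotype. For TIR1(F79G), order 5-Ph-IAA and start at 5 µM. You'll also need NGM supplies, OP50, SDS, the TIR1-only strain and daf-2(e1370) as a positive control. Order today, since strains may take longest.

Make 250 mM stocks of K-NAA in water (filtered) and IAA in ethanol, and add 4 mL of either per liter of NGM cooled to about 55°C. Pour control plates alongside, plain for K-NAA and ethanol-matched for IAA. Store plates and K-NAA dark at 4°C, and IAA stock at -20°C. Seed with concentrated OP50 a day or two before use.

Let ten adults lay for three hours, then remove them, aiming for 50 to 100 eggs per plate. Run each strain with and without auxin, in triplicate, at 25°C. At 48 to 60 hours, count thin, dark, nonpumping larvae, then confirm with 1% SDS for 30 minutes, which dauers survive. Keep food plentiful and check the plate walls, where dauers climb.

If the tag is fluorescent, confirm that it disappears. If you get no dauers, start the mothers on auxin as L4s and try 4 mM. Check the lawns, since IAA can thin them at that dose and scarce food promotes dauer. Testing at 27°C can reveal weak effects, though controls may form some dauers too.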